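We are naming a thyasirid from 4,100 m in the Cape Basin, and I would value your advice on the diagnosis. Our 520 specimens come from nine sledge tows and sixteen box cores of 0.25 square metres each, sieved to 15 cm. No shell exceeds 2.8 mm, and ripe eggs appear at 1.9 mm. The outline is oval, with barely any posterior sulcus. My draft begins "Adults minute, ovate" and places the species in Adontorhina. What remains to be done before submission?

The natural first move is to cite 520 consistent specimens and ripe eggs as proof of adult form. Yet maturity need not end growth, and your gear could miss larger, differently shaped animals everywhere. With none in 4 square metres of cores, the 95% upper limit is about 3/4 per square metre, assuming no clumping and ignoring everything below 15 cm.

1. Give most of your effort to borrowing regional trawl material that came up full of mud. Inspect large thyasirids whatever their labels say.
2. Compare their prodissoconchs or DNA with yours.
3. List lengths by gear, penetration, sieved depth and area.
4. Graph proportions and sulcus strength against length. Oval, weakly furrowed shells may be young, so revisit the genus if trends have not levelled off.

If deep hauls also stop near 2.8 mm, keep "minute". That is quite possible, as reports of missed adults are few. If none are available, write: "Available shells reach 2.8 mm, with ripe eggs at 1.9 mm. Larger animals may have gone uncollected, and final size and shape await confirmation."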